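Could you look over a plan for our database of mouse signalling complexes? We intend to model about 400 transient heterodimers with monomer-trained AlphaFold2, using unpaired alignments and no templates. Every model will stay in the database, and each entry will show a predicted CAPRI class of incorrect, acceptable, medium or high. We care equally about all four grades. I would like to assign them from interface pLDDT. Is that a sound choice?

Yes, use interface pLDDT. With this kind of modelling, there is one job for which I would suggest something else. When pooled models must be split into incorrect ones and those of medium or high accuracy, Rosetta interface energy after constrained relaxation does better than confidence, although results differ between labs and that lead needs a local check.

You are assigning all four grades, however. On that task, interface pLDDT ties Rosetta energy and beats both IRAD and ZRANK2, so relaxing and rescoring the collection would add computing time with no expected gain.

For each model, find the residues within 4 Å of the other chain and average their pLDDT. Give a score of zero if the chains make no contact. Then run similar complexes of known structure through your pipeline and grade those models by CAPRI criteria. Use them to place the three class boundaries and to check that the score tracks accuracy in your hands. Apply those boundaries to the database, and display the interface pLDDT beside each predicted grade.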